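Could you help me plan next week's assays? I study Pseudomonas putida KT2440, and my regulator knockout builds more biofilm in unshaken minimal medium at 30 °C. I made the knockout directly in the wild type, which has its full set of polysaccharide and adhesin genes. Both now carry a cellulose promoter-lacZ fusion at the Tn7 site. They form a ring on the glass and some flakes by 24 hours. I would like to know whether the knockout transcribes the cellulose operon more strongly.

Your two strains are enough, and a standard reporter comparison will answer this. I would ask for another pair if you had removed a polysaccharide gene to get smooth cultures, because such a deletion can change a regulator's apparent effect even when the control shares it. Yours have all their matrix genes, so you can go straight ahead.

1. Start independent cultures of each strain from separate colonies, matching the starting densities. Include both strains on each of several days.
2. Grow them unshaken in your minimal medium at 30 °C for 24 hours, using the tubes in which you see the difference. Changing aeration could change the answer.
3. Scrape the ring into the liquid and disperse it along with the flakes. Take the most care here, since undercounting cells in the stickier knockout would exaggerate its activity.
4. Measure OD600 on the very suspension you will assay. If particles remain, measure total protein as a second estimate of biomass.
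5. Permeabilise a known volume in Z buffer, add ONPG and time the reaction at a fixed temperature. Stop it with sodium carbonate once it turns light yellow, then read OD420 and OD550 against a blank.
6. Convert the readings using Miller units = 1000 × (OD420 − 1.75 × OD550)/(minutes × mL × OD600).
7. Fit log activity against strain, with day as a block. Back-transform the strain coefficient and its confidence limits to get knockout divided by wild type, and give the difference in Miller units beside it.

If the ratio is convincingly above one, and holds with protein normalisation where you needed it, you can say that losing the regulator raises this promoter's activity under these conditions. If it sits close to one with a narrow interval, test other matrix outputs next. The biofilm may need cellulose without your regulator controlling its transcription.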